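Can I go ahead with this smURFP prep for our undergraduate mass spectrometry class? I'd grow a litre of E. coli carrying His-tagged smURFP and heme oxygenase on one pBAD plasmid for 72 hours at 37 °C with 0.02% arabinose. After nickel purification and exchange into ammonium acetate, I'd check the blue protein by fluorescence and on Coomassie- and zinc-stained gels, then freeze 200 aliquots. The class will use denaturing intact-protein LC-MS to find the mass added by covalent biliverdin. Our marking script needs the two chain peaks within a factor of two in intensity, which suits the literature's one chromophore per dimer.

A newly made smURFP chain folds, pairs with another and waits for biliverdin. That molecule arrives only if the cell makes heme and the oxygenase cleaves it, using oxygen and reducing equivalents. In a litre of increasingly dense culture, oxygen and heme can run short while protein accumulates. Sharing a plasmid ensures that both genes are present, but does not match pigment supply to protein output. The 72 hours allow ample time for attachment, although starving cells may add little new biliverdin, and a strain that metabolises arabinose will exhaust the inducer early.

On the nickel column, empty and loaded dimers both bind through their tags and elute together. Both pass into ammonium acetate, which is volatile and suitable for mass spectrometry. In the denaturing run, the dimers separate, and the thioether bond should keep biliverdin on its chain, adding about 583 Da. Loss of the adduct is therefore a minor concern.

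The ratio is less secure. A singly loaded dimer contributes one modified and one unmodified chain, whereas an empty dimer contributes two unmodified chains. Assuming similar ionisation, the script needs between one third and two thirds of chains to be modified. At one chromophore per loaded dimer, at least two thirds of dimers must therefore be loaded, which the quoted stoichiometry does not guarantee for this culture.

None of the planned checks measures that fraction. A batch with only a fifth of its dimers loaded would still be blue, fluoresce, look pure by Coomassie and give a zinc-stained band, yet show peaks near nine to one. Students could then find the correct mass difference and be marked wrong.

Go ahead with the growth and purification, but run one sample by the exact class LC-MS method before dividing the batch. If the peaks fall within a factor of two, freeze the 200 aliquots. If the unmodified chain dominates, incubate the pool with biliverdin, exchange the buffer again and remeasure, widening the script's tolerance if two clear peaks still fall outside it.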